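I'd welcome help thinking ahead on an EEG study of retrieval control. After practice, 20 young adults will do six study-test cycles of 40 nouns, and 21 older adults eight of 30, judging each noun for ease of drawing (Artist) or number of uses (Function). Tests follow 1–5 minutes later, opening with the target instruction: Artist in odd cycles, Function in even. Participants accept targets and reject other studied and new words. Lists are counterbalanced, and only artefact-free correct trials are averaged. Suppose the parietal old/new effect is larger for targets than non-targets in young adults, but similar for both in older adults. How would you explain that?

Let's start with the parietal effect, which tracks recollection. Both tasks supply targets and non-targets, so a target advantage should reflect the test goal.

Could young adults spot the alternation and memorise upcoming targets preferentially? They would have to track cycles and neglect half the words while still making a deep judgement on each. Those judgements produce strong memories over a few minutes, and intention to learn adds little, so we wouldn't expect this to drive the pattern. A learned strategy would also predict an advantage emerging only in later cycles, which we can check.

Next we ask whether older adults simply face a harder task, since people draw on non-target recollection when targets are difficult to retrieve. Their shorter lists work against that, and we would need clearly poorer target discrimination to favour this account.

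So we would read the result as reduced selectivity of retrieval with age. Young adults use the instruction to prioritise recollection of the targeted task, whereas older adults recollect information from both tasks and evaluate it afterwards. With both older effects above the new-word baseline, recollection is present but less selectively directed, although we can't tell whether that reflects ability or preferred strategy.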